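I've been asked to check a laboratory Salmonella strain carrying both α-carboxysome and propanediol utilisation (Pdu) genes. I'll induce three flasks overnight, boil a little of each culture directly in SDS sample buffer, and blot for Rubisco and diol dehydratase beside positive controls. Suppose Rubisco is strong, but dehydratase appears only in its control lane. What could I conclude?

I'd be inferring absence from a single preparation. That goes wrong when handling keeps some components and leaves others behind. Harvesting only the gel dome of an adrenal tumour culture, for instance, misses the organoids that grow outside it.

These compartments invite a similar mistake. Purify carboxysomes from cells making both kinds, and dehydratase activity is undetectable, while the Pdu purification misses Rubisco. To survey purified particles, I'd have to split the culture, run both procedures unchanged, and assay both enzymes in each.

But selective recovery needs a step that selects, and I have none. Cells and medium go into the sample buffer together, and SDS takes both kinds of shell apart.

So I'll run the one blot as planned. If loading and transfer are sound, an empty lane means that these cultures contain less dehydratase than I can detect.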